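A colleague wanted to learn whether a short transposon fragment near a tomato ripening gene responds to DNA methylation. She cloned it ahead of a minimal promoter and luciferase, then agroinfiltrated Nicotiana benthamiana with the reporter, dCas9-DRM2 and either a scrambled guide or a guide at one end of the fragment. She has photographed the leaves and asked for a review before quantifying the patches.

Most people would start by adding methylation, as she did. However, the leaf may already have methylated the fragment, so even an element that requires methylation could look indifferent to DRM2.

She should repeat the infiltration with a demethylase, dCas9 fused to the TET1 catalytic domain, alongside DRM2. She also needs a central guide, tested separately from the terminal ones, because editing appears to act locally. Controls should include both dead enzymes, dCas9 alone, the bare minimal promoter and a methylation-independent element.

Within each leaf, she should divide the targeting/scrambled ratio for active TET1 by that for dead TET1, then test the logarithm against zero across plants. Dimming specific to active TET1 means methylation supports expression, while brightening means it represses expression.

Support for host methylation is limited and indirect, so she should bisulfite sequence the reporter from scrambled and targeted patches. If it is already saturated, the addition experiment belongs in budding yeast, which lacks DNA methylation, although a negative there cannot rule out a response in plants.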